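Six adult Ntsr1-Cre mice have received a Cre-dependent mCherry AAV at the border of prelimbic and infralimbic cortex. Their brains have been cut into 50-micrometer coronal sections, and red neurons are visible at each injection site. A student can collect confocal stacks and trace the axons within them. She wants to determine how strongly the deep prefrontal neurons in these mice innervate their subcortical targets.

Consider how an axon becomes visible. Its neuron must take up virus, express Cre, and fill the axon with detectable reporter. For any target, the relationship is approximately:

Observed axon length = labeled cell count × mean length per cell in that target × fraction detected.

Imaging only the thalamus assumes that the line's name fixes the middle term. In medial prefrontal cortex it does not, and laboratories obtain different patterns. GN220 can label relatively few cells, confined to layer 5a, with dense axons in nucleus accumbens. A line listed as GN209 labels largely layer 6 corticothalamic cells, with a scattering in layer 5. The evidence is thin and the role of founder line is untested, so each term needs checking locally.

1. Establish which line the colony carries, treating that as a provisional expectation.
2. Raise the fraction detected by immunostaining mCherry, since native fluorescence misses thin axons and some somata.
3. Count labeled cells. A small first term can explain absent thalamic axons by itself.
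4. Locate those cells with counterstains. Calbindin marks layer 2/3, Ctip2 marks layers 5b and 6, and FoxP2 marks layer 6. Layer 5a falls between the calbindin and Ctip2 bands.
5. Because the middle term is unknown, survey every sixth section throughout the brain. Include mediodorsal thalamus, accumbens outlined by calbindin, and ventral tegmental area outlined by tyrosine hydroxylase.
6. Calculate density as axon length divided by imaged volume. Take ratios between targets within each animal, which cancels the shared cell count. Report an empty target as undetected instead of dividing by zero.
7. Test the reagents in primary motor cortex of separate mice from this line. Conventional layer 6 labeling argues against defective virus or animals.
8. Confirm targets by retrograde tracing, because layer markers overlap between projection classes. Expect accumbens-projecting cells mostly in layers 2/3 and 5a.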